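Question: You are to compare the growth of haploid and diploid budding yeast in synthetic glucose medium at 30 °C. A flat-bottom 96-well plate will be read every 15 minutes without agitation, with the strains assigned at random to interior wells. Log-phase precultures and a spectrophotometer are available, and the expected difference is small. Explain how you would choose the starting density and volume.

Model answer: Edge effects come to mind first, but random placement among interior wells keeps them from systematically favoring either strain.

The choice matters because the sample will lie on a surface that is only partly observed. Under those conditions, equal quantities give reliably equal signals only if they are distributed evenly. Otherwise, accidents of location appear as differences in amount.

Yeast sediment and bud in place, so a light inoculum becomes isolated microcolonies, some inside the beam and some outside. Even a thousand founders, with their 3% counting error, give visibly divergent replicates, which could mask a small effect of ploidy.

I would therefore choose conditions that produce a continuous settled lawn, beginning near OD600 0.01 by the spectrophotometer. I would use 200 µL, since smaller volumes let cells mound, probably through sloshing as the plate moves. For each strain, I would pilot 0.005, 0.01 and 0.02 in at least four wells apiece and inspect the bottoms after a day. The comparison would use the lowest density at which both strains give uniform lawns and closely matching replicate curves.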